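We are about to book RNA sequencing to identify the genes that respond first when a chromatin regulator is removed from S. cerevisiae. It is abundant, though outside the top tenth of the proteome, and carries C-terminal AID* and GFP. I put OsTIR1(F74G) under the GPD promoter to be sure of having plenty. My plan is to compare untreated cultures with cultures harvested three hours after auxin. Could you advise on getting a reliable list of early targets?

Rebuild the strain with the receptor under ADH1 before you sequence anything. That moderate level is already enough. GPD can strip more regulator from untreated cells and leave more in treated ones, shrinking your contrast from both ends and hiding responsive genes. The penalty varies between targets and the evidence is limited, so test your present strain beside the new one.

Add 0.5 µM adamantyl-auxin during growth and read GFP at 0, 15, 30, 60, 90 and 120 minutes. Subtract untagged background from all readings. Divide each by the time-zero value to get the fraction remaining. For basal loss, take one minus the ratio of the time-zero value to that of tagged cells lacking receptor. If more than 10% persists, compare RNR1 with ADH1 before adding receptor.

With ADH1, roughly 90% may be gone by 30 minutes and over 95% by 60. If your readings confirm this, harvest at those times, since three hours allows indirect responses to accumulate. Include auxin-treated cells without receptor to identify effects of the compound itself.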